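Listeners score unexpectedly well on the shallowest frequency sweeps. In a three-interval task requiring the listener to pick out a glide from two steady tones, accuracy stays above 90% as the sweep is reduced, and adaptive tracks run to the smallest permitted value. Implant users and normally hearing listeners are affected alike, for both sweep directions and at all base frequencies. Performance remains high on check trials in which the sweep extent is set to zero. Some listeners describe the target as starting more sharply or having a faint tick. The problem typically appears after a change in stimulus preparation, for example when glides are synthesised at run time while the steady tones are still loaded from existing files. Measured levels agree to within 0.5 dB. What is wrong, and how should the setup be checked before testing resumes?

Listeners are almost certainly detecting an onset artefact, since the target remains identifiable with no sweep. The likeliest cause is a missing or shorter ramp on the synthesised glides, which level measurements would miss.

Before testing resumes:

- Generate all three intervals with one routine, matching sample rate, duration and starting phase. Apply identical 10 to 20 ms raised-cosine onset and offset ramps last.
- Record zero-extent targets and standards at the transducer, and compare waveforms and spectrograms. If a tick remains, check for truncation or buffer glitches, and play each trial as one buffer padded with silence.
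- Run about 60 zero-extent trials with feedback in two or three listeners. Accuracy should be near 33%, and ordinary tracks should converge above the floor.

Repeat any measurements collected since the stimulus change.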